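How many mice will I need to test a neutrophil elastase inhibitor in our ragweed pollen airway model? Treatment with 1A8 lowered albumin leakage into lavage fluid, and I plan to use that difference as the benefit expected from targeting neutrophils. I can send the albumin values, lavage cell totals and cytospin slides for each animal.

The usual first move is to put that difference into a power calculation, but it may overstate what neutrophils do. Eosinophils in allergic airways can bear Ly6G and be cleared by 1A8 as well. Multiply each slide's eosinophil fraction by its lavage total and compare groups. If numbers fell, first run anti-CCR3 against its own isotype, ensuring that it spares neutrophils and removes eosinophils no less thoroughly. Unaltered leakage supports your premise. Reduced leakage means eosinophil loss could explain your effect, making it an unsafe basis for sample size.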